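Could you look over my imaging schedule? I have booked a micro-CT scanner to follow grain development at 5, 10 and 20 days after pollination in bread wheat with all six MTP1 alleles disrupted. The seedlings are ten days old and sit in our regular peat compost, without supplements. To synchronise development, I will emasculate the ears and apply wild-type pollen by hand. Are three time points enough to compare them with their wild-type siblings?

You will probably have no mutant grains to scan unless you repot now. Without MTP1, the zinc in regular compost poisons carpels as well as anthers, so donor pollen cannot help. Merely halving soil zinc is not a dependable fix.

Wash every trace of peat off both genotypes' roots and replant in half sand, half perlite. Apply full nutrients with just 0.005 µM zinc sulfate three times weekly throughout. This treatment has had little testing, so verify seed set on an early selfed ear. Your three dates should then outline grain growth.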